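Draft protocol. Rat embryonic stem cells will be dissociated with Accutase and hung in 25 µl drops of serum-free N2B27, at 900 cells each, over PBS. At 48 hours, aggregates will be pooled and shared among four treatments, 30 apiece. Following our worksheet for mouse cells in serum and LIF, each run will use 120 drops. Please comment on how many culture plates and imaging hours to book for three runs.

Comments. The bookings depend on a conversion, one object per container, that comes from different culture conditions. Pipetting fixes how many cells share a container, but how they group themselves can change with their surroundings, and every downstream quantity changes with it.

Here the worksheet turns 120 drops into 120 similar aggregates. Mouse cells oblige in serum with LIF, but in N2B27, drops of about 800–1,000 typically form multiple aggregates of unequal size, for unknown reasons. Whether rat cells do so needs checking. If they do, you will have more and smaller aggregates than you booked for, and picking the best 30 per treatment would select a biased subset. Settle the yield before reserving anything.

1. Hang a pilot with the rat cells in N2B27, and photograph about ten intact drops shortly before pooling.
2. Count every aggregate, including small ones, and record the diameters and the mean number per drop, k.
3. Base the bookings on drops × k × the fraction recovered.
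4. If the treatments need matched sizes, try non-adherent, round-bottomed 96-well plates, where mouse cells in N2B27 coalesce. Confirm at 48 hours that the rat cells also give one aggregate per well, and keep them separate.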